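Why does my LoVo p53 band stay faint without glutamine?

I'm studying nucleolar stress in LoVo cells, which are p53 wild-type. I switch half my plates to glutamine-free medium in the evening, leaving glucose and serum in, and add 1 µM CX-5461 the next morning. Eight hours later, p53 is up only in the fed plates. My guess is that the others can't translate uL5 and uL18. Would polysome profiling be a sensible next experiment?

Best answer: Hold off on the polysomes until you know that your dose lowers pre-rRNA in those plates. Without glutamine, 1 µM can fail at that very first step. Nobody has settled why, but uL5 and uL18 synthesis carries on. Going to about 10 µM can bring back both the pre-rRNA fall and the p53 rise.

I would repeat your overnight switch, allowing about 16 hours with either no glutamine or 4 mM. Give both arms vehicle, 1, 2.5, 5 and 10 µM for 8 hours, and harvest without refeeding. Add an MDM2 inhibitor well, which ought to show p53 even in the deprived arm.

Alongside your blot, do RT-qPCR on the 5′ external transcribed spacer. Compare deprived samples with deprived vehicle and fed samples with fed vehicle, then work at the lowest dose that changes both measurements. Two flat readouts suggest that the dose still isn't working. If pre-rRNA goes down and p53 won't budge, you have a reason to look downstream. Your translation idea better fits cells stripped of glucose, amino acids and serum together.

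Back up the qPCR with nascent RNA labelling, as slower decay can hide reduced synthesis. You can check decay by adding 20 µM actinomycin D and taking samples across an hour. Fit a line to ln(pre-rRNA) versus time, and divide ln(2) by the magnitude of the slope to get the half-life.

If p53 returns, remember that CX-5461 hits topoisomerase II too. Look at γH2AX, ask whether knocking down uL5/uL18 removes the rise, and try BMH-21 with its own dose range.

Don't quote tenfold as a potency shift, because the rescue evidence is thin and confined to colorectal cultures. Trust your own curve, redo it if you switch to dialysed serum, and don't assume it carries over to mice.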